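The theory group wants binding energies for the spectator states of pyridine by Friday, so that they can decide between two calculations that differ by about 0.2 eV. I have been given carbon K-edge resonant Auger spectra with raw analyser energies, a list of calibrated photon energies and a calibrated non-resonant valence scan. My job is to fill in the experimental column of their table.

Every entry will inherit my energy reference. The first band's origin is tempting, but core excitation can bury it among other vibrational peaks. Picking one of those would lower all my binding energies, perhaps enough to favour the wrong calculation.

I therefore need the band whose envelope best survives excitation, even if it is broader. I'll compare isolated one-hole bands with the non-resonant scan, at equal resolution and every photon energy. The least altered band's peak gets that same peak's direct binding energy. I'll shift each spectrum until it sits at hν minus that value, and only then read off the spectator energies.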